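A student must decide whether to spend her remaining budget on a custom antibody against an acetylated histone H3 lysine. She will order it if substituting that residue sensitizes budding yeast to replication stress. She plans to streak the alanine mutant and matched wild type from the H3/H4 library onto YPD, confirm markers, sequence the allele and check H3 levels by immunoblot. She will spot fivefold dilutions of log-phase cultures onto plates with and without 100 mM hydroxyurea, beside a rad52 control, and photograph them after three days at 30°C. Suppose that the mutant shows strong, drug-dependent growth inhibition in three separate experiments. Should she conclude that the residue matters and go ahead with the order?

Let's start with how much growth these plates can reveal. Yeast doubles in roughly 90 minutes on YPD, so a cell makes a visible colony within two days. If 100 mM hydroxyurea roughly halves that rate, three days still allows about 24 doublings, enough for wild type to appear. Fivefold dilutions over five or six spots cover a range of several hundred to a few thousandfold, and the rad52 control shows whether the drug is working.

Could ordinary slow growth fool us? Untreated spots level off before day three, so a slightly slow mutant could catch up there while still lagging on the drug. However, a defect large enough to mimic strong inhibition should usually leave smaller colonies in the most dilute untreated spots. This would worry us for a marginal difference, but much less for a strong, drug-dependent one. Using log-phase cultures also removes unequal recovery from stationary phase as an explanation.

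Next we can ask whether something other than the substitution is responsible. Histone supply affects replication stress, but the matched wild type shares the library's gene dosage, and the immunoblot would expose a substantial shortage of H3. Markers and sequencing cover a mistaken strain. That leaves the rest of the genome, which nothing in the plan examines. What would we see if this stock had picked up another mutation or changed ploidy during construction or passage? Its markers and allele would be correct, its H3 could look normal, and any resulting drug sensitivity would appear in all three experiments. Genetically, we have one isolate measured three times. With so many genes affecting hydroxyurea tolerance, that is too little to stake her remaining budget on.

For now she can say only that the library strain is sensitive, and the order should wait. I would have her integrate the mutant and wild-type alleles in parallel into a fresh haploid with no other H3 source, verify ploidy, and spot three independent isolates of each with and without the drug. She should order only if the new mutants are consistently sensitive.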